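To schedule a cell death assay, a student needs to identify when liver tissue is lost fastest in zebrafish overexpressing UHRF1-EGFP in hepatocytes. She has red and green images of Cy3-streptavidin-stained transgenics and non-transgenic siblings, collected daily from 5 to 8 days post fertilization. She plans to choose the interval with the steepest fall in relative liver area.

What could misdirect her schedule?

Transgenic livers alone lose streptavidin staining between days 5 and 7, so red outlines would make surviving tissue appear lost.

Which outlines should determine it?

She should trace transgenics by EGFP and siblings by Cy3 at every age.

What must she verify first?

She should trace day 5 transgenics in both channels and calculate d = ln(EGFP area / Cy3 area). The confidence interval for exp(mean d) must lie near one, without d depending on size. Later agreement is assumed, so some older livers need anatomical checks.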